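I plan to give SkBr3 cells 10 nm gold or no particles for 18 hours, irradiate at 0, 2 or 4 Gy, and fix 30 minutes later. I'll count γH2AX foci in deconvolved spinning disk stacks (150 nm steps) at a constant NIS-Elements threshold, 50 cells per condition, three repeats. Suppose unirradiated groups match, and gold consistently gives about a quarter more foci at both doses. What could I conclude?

Matching unirradiated groups show that gold alone does not produce appreciable foci. A misleading result would therefore have to come from something that appears only after irradiation.

One candidate is the counting step. Low-LET radiation produces roughly 20 to 40 double-strand breaks per gray in a diploid nucleus, and more in aneuploid SkBr3 cells, so some foci will merge at 4 Gy. Merging generally compresses a difference, however, and a similar excess at both doses argues against severe saturation. A fixed threshold could also turn brighter foci into apparently more foci. Optical enhancement by gold is an unlikely cause, since it acts over nanometres and these particles should remain mostly in cytoplasmic vesicles. Stronger phosphorylation around each break is possible, but would matter only if many foci lay near the cutoff. Recounting the existing stacks at a few thresholds would show whether they do.

Another candidate is DNA content. Breaks scale with the amount of DNA, so a gold-induced cell-cycle shift could raise induced counts while barely changing the baseline. To explain the whole effect, mean DNA content would have to rise by a quarter, roughly equivalent to moving a third of all cells from G1 into G2. That would be a substantial arrest for 18 hours with particles that cause no detectable damage alone. It is unlikely, and integrated intensity from a nuclear counterstain would reveal it.

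The supported conclusion is that gold pretreatment increases radiation-induced γH2AX foci by about 25% at 30 minutes under these conditions, most plausibly reflecting more early double-strand break damage. That figure is not a physical dose enhancement factor, because chemical and biological effects could contribute. A single time point also says little about repair, and a claim of increased cell killing would need a clonogenic survival assay.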